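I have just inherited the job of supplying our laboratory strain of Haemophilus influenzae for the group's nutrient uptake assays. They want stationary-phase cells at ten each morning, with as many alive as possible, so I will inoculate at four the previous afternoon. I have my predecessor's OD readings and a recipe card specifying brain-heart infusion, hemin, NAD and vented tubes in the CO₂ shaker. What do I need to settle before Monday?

Ordinarily I would leave the broth at pH 7.4 and trust a cloudy tube, but these cells sour their medium overnight, and dead ones are cloudy too. What I need is the starting pH that leaves the most survivors at ten.

My instinct is to nudge it to 7.7, which is too timid. They grow well from 9.0, and that could roughly quadruple my live yield, probably by neutralizing their waste.

I will autoclave and cool the broth, take portions to 7.5, 8.5 and 9.0 with 1 M NaOH, and filter them. Hemin (10 µg/ml) and NAD (2 µg/ml) go in just before the cells, because NAD keeps poorly in alkali. On three afternoons I will seed matching tubes, then read their pH and plate them 18 hours later. Colonies times dilution factor, divided by milliliters plated, will decide it.

I cannot skip that check, since little is known across strains. I must also ask whether pH affects uptake, and whether anyone adds ornithine to the broth, which would rule this plan out.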